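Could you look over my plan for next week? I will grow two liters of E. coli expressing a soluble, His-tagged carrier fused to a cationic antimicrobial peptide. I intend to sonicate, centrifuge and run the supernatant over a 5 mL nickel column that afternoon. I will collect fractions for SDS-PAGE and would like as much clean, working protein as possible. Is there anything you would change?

I would add a night between sonication and centrifugation. Proteins like yours can run through nickel despite being soluble, leaving a small and dirty eluate. A long sarkosyl treatment gives better binding and more, cleaner product.

Sonicate in 40 mM Tris pH 8.0 with 500 mM NaCl and EDTA-free protease inhibitors. To every 90 mL of crude lysate, add 10 mL of 2% sarkosyl. Keep it gently mixing on the bench for 15–18 hours. Stick to that schedule, as a shorter or chilled incubation is not established to work. The detergent may make the tag accessible, or it may detach your protein from aggregates, membranes or nucleic acids. Adding it before the spin covers both possibilities.

Next morning, centrifuge, load and wash. Run a gradient to 500 mM imidazole with 0.2% sarkosyl in the buffer, then dialyze against 166 mM sodium bicarbonate pH 8.0. Neither complete detergent removal nor retained antimicrobial activity is assured, so assay the dialyzed product. Go ahead with sarkosyl, and switch to deoxycholate if it irreversibly inactivates your fusion.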